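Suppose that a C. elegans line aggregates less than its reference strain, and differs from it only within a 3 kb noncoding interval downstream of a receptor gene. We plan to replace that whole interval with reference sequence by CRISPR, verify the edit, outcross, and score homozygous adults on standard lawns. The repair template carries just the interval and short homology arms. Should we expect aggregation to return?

Best answer: Supplying little more than a mapped region is often a reason for caution. Mapping picks out differences, whereas a gene may also depend on shared sequence tens of kilobases away. A transgene cut to fit the map can therefore fail, probably for want of enhancers or protective surroundings. That is why array rescue of such genes should begin with long, overlapping clones.

For that trouble to arise, though, the gene must be separated from its flanks. Yours stays in the chromosome, with every distant element in place. The template has only to correct the sequence that differs, and it covers all of that.

Expect aggregation at the reference level, and use the template you have designed.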